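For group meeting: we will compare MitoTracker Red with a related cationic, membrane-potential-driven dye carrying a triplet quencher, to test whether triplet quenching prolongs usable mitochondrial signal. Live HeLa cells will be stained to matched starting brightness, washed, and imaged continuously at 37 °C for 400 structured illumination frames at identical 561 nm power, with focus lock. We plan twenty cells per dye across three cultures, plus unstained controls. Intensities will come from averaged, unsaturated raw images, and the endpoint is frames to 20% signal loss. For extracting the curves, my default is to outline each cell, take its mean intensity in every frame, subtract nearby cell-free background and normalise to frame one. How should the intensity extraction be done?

Your averaged, unsaturated raw images avoid reconstruction artefacts, focus lock handles axial drift, and the unstained cells show how much autofluorescence contributes. What remains is whether a whole-cell mean follows usable mitochondrial signal. It would if bleaching were the only way to lose that signal.

However, these dyes are also photosensitisers. Their triplet states generate reactive oxygen, which can depolarise mitochondria during continuous imaging. Since membrane potential is what concentrates the dye, it can then leak into the cytosol while still fluorescent. It stays inside your cell outline until it leaves the cell, so the mean could barely change while the mitochondria fade into haze. Washing beforehand and subtracting cell-free background do nothing about this.

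Would the error cancel between dyes? You cannot count on that, because a triplet quencher is expected to change photodamage as well as bleaching. Also, if your MitoTracker Red is CMXRos, its chloromethyl group anchors some of it to thiols, so the dyes may leak differently after the same damage. With an endpoint of only 20% loss, redistribution could distort the difference or even reverse the ranking.

The measurement therefore has to separate mitochondria from cytosol. A fixed mask would count mitochondrial movement as fading, while a fixed intensity threshold would discard dimming mitochondria and flatter the survivors.

I would replace the whole-cell mean with a mitochondrial mask updated in every frame, using the same adaptive segmentation for both dyes. Measure its mean in the averaged raw images, subtract nearby mitochondria-free cytoplasm, normalise to frame one, and score frames to 20% loss for each cell, summarising by culture. Inspect the masks around that endpoint to confirm that dim mitochondria are still included. Keep the cytoplasmic trace alongside, since a rise there would indicate leakage and mean that any advantage should not be credited to slower bleaching alone.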